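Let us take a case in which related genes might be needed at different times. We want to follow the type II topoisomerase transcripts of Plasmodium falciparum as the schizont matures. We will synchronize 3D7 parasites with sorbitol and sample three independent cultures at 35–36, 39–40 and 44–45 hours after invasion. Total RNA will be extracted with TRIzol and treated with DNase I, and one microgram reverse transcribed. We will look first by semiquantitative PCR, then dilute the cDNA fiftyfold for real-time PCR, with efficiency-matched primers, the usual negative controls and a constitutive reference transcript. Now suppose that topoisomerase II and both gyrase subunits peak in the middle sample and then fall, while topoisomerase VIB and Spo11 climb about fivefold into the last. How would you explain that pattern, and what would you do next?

Real-time PCR counts any template that our primers recognise, and normalising to the reference gives each transcript's relative abundance at each stage. Since schizonts accumulate genomes, we might wonder whether leftover DNA explains the late rise. It would have to survive DNase in amounts rivalling the cDNA, however, and would then amplify in our controls without reverse transcriptase. With those clean, we can read the pattern as a real difference in timing.

The middle peak fits topoisomerase II serving nuclear replication and gyrase serving apicoplast replication, with demand falling as DNA synthesis ends. Spo11 and topoisomerase VIB correspond to the A and B subunits of topoisomerase VI, so their joint rise suggests one enzyme needed later, perhaps to untangle mitochondrial genomes as that organelle is divided among merozoites.

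To test this, we would follow both proteins by western blot, locate them against organelle markers, and check their association by co-immunoprecipitation. We would then deplete one subunit conditionally and ask whether segmentation or mitochondrial DNA inheritance fails.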